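A platelet microscopist would naturally assume that a normally spread cell is pulling normally. Yet mild inhibition of the motor protein myosin can halve its force while barely altering its outline or actin alignment, probably because a little myosin is enough to build the structure.

Prostate cancer cells on an androgen receptor blocker can also look deceptively normal. Knocking down the receptor slows their gathering of RNA and protein into stress granules, but harsh chemical stress erases the difference, probably by overriding the receptor's help. In each case, the outcome scored can be reached without full activity.

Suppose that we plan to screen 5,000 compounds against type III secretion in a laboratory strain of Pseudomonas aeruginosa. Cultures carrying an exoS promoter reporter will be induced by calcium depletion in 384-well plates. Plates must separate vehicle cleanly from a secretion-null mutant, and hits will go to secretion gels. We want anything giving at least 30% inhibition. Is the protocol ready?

This plan also judges an activity by a later outcome that may not need all of it. Secretion corresponds to force or receptor support, and transcription to shape or granules. Useful compounds could be rejected, and the null control would give no warning, since it tests only total loss.

In Yersinia, the comparable yop reporter can miss 30–50% inhibition, apparently because its feedback needs about 70%. Pseudomonas uses different regulators, so the same gap is only a suspicion. Nor is milder induction, which helps with granules, an established remedy. Settle the matter before screening.

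1. Titrate known inhibitors, including a partial one, and plot reporter signal against secretion measured on gels.
2. Keep the reporter screen only if about 30% inhibition lowers its signal beyond replicate noise.
3. Otherwise, calibrate a supernatant assay, such as an effector–β-lactamase fusion, and run all 5,000 compounds through it.
4. Exclude toxicity and enzyme inhibition, then confirm hits on gels regardless of their promoter signal.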